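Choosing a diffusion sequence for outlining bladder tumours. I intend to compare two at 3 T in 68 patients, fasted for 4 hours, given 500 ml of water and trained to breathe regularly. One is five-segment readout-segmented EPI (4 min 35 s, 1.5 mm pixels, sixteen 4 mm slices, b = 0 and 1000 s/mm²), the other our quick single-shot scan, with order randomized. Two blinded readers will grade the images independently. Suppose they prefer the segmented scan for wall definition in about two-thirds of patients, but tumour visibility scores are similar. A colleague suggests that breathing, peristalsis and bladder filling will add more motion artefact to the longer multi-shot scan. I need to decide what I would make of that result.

Single-shot EPI collects each slice in one long echo train. This freezes motion but allows susceptibility distortion and T2* blurring to build up, especially beside bowel gas at 3 T. Dividing the readout into five segments shortens the echo spacing and reduces both. The segments must then be combined, normally using a navigator echo to correct phase differences between shots.

Could motion during those 4 min 35 s change my reading? The bladder lies far from the diaphragm and moves little with regular breathing. Filling at roughly 2–5 ml per minute adds about 10–25 ml, moving the wall of a 250 ml bladder outward by around a millimetre, which is less than a pixel. Randomized order balances the starting volume between sequences. Peristalsis may spoil an occasional scan, but any such damage is already in the images being graded. Extra motion artefact would count against the segmented scan, so it cannot explain why readers prefer it.

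I would take the result at face value. About 45 of 68 patients is a preference rate of 66%, with a 95% confidence interval of roughly 55–77%. The segmented scan usually defines the wall better, even with whatever motion it picks up, while tumours are about equally conspicuous on both. Since outlining depends on seeing boundaries, I would choose the segmented sequence for this work. Single-shot remains adequate when the aim is simply to spot the tumour quickly.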